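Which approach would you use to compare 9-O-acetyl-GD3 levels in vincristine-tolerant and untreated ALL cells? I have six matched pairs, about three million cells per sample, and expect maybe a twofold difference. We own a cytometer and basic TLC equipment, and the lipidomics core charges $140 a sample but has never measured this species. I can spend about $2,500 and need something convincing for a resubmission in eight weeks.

I would use TLC immunostaining as the main evidence, backed by flow cytometry on all six pairs. Flow can resolve a twofold shift with few cells, but anti-CD60b antibodies also bind glycoproteins in pre-B ALL, including sialylated nucleolin, so a shift need not mean more ganglioside. The core would cost $1,680 before developing a method for a labile species.

Freeze two million cells per sample and extract with chloroform and methanol, avoiding heat and alkali. Pilot a dilution series to check sensitivity and linearity, then compare pairs by densitometry, loading equal cell equivalents. Pool by condition only if necessary, since that loses replication. Immunostain the plate with a positive extract, such as MOLT-4, alongside. A comigrating band that disappears after mild base treatment supports 9-O-acetyl-GD3.

For flow, stain 200,000 unfixed cells per tube with titrated anti-CD60b, such as M-T6004 or UM4D4, for 30 minutes on ice, followed by fluorescent anti-mouse IgM. Include Fc block, an IgM isotype, a separate GD3 stain and a viability dye, since dying cells bind IgM. Run each pair together and use a paired test on log-transformed, background-subtracted medians. Vincristine can enlarge cells, so also compare within matched scatter gates.

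Allow roughly $1,200 for antibodies and $600 for TLC supplies, with two weeks for piloting on expendable cells and four for measurements. If TLC is too insensitive, test whether influenza C esterase removes the flow signal, and propose mass spectrometry as future work. The esterase acts on glycoproteins too, so report that result as O-acetyl-dependent CD60b staining, without assigning it to GD3.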